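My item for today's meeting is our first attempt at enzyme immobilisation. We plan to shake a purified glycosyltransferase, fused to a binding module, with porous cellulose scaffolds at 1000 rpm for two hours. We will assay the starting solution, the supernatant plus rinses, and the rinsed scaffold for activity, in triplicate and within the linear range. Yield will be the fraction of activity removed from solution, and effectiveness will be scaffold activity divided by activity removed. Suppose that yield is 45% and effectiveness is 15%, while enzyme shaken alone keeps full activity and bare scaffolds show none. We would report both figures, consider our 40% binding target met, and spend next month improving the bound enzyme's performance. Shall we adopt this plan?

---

If 45% of the activity leaves solution and effectiveness is 15%, the scaffold displays about 7% of what we started with. The other 38% is simply missing. Our plan assumes it is bound enzyme working badly, so I need to ask where else it could have gone.

Loosely held enzyme is counted in the rinses. Cellulose might interfere with the assay or act as a sugar acceptor, but bare scaffolds give no background, and nothing stated suggests this enzyme uses cellulose. Slow diffusion through pores could certainly hide activity, though that would be a real performance problem and would justify next month's work.

Shaking damage seems excluded because enzyme shaken alone survives. But that tube lacks a solid object being thrown about at 1000 rpm. A porous scaffold is also a paddle that carries air into the liquid, breaks up its surface and rubs against the wall. Proteins can unfold at repeatedly renewed interfaces, so the scaffold could inactivate enzyme that never binds. The enzyme-only control misses that agitation, and the bare scaffold has no enzyme to damage. Both would look perfect.

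Would this change our decision? If just 7% bound and remained fully active while 38% was destroyed in solution, we would get essentially the same two figures. We would have missed the binding target badly and would spend a month improving enzyme that already works. I cannot say that this is happening, but the risk is credible, and these activity assays cannot distinguish the explanations.

Measuring protein would help. Its disappearance from the supernatant is insufficient, since aggregates can settle or stick to the tube, so I want the amount on the scaffold itself. Even that could include trapped aggregates, which makes a gentler comparison useful.

I would not adopt the interpretation yet. I would run a gently mixed binding reaction alongside the planned one, and strip both sets of rinsed scaffolds in hot SDS to quantify enzyme against input on a gel. Next month goes to performance only if at least 40% really binds and still works poorly after gentle loading.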